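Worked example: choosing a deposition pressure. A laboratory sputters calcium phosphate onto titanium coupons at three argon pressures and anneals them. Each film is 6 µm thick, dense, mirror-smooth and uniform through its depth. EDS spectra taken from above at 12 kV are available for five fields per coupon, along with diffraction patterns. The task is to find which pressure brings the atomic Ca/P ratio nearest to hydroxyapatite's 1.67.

The existing spectra are suitable. Polished cross-sections are needed when coatings are rough, thin or layered, as anodized ones often are, because readings from above can then run high enough to alter a ranking. These films, however, are flat and uniform, and their 6 µm thickness far exceeds the beam's reach of roughly 1–1.5 µm. For each field, divide calcium atomic percent by phosphorus atomic percent, then report the mean and spread for each pressure. Choose the one nearest 1.67, and confirm apatite in its diffraction pattern, since mixtures can share that ratio.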